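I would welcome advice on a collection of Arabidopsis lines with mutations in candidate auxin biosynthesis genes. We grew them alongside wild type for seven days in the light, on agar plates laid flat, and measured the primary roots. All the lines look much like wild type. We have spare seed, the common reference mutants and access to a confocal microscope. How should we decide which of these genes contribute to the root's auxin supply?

Normal-looking roots arise both when a gene is dispensable and when growth conditions leave a modest auxin shortage hidden. Even wei8 (taa1), a known biosynthesis mutant, has roughly normal root length under your conditions. Darkness followed by light shortens its roots on flat plates. On vertical plates, that sequence also severely disturbs gravitropism and makes meristems degenerate, for reasons nobody yet knows. You should therefore change both orientation and lighting.

1. Sow wild type, wei8 and your candidates in a row on the surface of each replicate plate. MS with 1% sucrose and about 1% agar is a reasonable starting medium.
2. Stratify for three days at 4°C, then give two hours of light to induce germination.
3. Stand the plates vertically at about 22°C for three days in darkness, followed by four in continuous light. Keep them upright throughout.
4. Photograph the roots undisturbed. Measure length and vertical growth index, the downward distance from base to tip divided by root length. A root growing straight down scores one.
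5. Stain the tips with propidium iodide and use the confocal to record meristem size and the fraction degenerated.

Read the controls before the candidates. Wild type should grow downward with orderly tips, while wei8 should wander and degenerate. If wei8 looks nearly normal, a normal candidate tells you nothing. Compare orientations and schedules on the controls, and adopt whichever separates them best.

Confirm hits by rescue or by measuring auxin in seedlings grown the same way, since transport and signaling defects can look similar. State orientation and light history with each figure, adding a milder condition if you want to show baseline development.

The vertical effect is documented mainly by images of one mutant from one laboratory, so measure its strength and frequency yourself. Other mutants may respond differently or have defects in other tissues or stages.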